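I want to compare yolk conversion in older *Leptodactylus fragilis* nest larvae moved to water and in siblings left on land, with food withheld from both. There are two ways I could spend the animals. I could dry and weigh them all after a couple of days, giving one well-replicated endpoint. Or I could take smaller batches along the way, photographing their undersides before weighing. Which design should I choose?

The second design is the one that can support a claim about yolk. More replicates at the end would sharpen the size difference without telling me what paid for it.

When these larvae leave the nest at roughly 12 days old, two days in seemingly clean water is enough for visible yolk to vanish, brown matter to fill the gut and signs of feces to appear. The land siblings are smaller and still loaded with yolk. Using yolk faster probably contributes to the gap. But something is probably being swallowed, and if it feeds them, my endpoint would give yolk too much credit.

I'll start with a baseline batch on the day of separation, then take same-age batches from both groups several times over two days. Every underside photograph gets separate scores for yolk and for anything else, so I can tell whether the size difference precedes the brown matter. Then I'll dissect, dry and weigh. Conversion is new tissue divided by yolk consumed, both as dry mass, which keeps water uptake out of it.

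Once other contents turn up, I'll smear guts from each group for the compound microscope. Finding algae, grit or fibers only in the water group proves ingestion, though it doesn't prove nourishment. Featureless material calls for a repeat with rinsed, singly housed larvae in sterile-filtered water. If it fails to appear, that points outside the animal; if it returns, it could be their waste or microbes they carried with them. Given an outside source, I'd try rinsing and filtering first and recheck the guts.

The result will belong to the entire change in conditions, including crowding, waste and foam-making effort. I'm going with staggered batches and calculating conversion from those that precede any non-yolk contents. Later batches get reported as sizes, with yolk use and incidental feeding both offered as possible contributors.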